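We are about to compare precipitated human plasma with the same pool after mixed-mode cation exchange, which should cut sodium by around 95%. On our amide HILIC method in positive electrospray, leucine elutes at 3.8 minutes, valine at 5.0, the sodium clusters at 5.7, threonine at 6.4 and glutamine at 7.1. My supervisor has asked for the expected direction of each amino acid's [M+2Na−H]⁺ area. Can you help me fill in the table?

Enter an increase for threonine and glutamine, a decrease for leucine, and little or no change for valine.

Predicting four decreases would overlook how strongly sodium suppresses ionization. Threonine and glutamine follow the sodium peak, where signal is probably limited more by suppression than by sodium supply. After cleanup they ionize better, and the remaining sodium still forms adducts. Leucine, being early and less polar, has less to regain.

Treat these entries as provisional because the evidence is sparse. Measure absolute adduct areas in matched extracts to establish each direction and size.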